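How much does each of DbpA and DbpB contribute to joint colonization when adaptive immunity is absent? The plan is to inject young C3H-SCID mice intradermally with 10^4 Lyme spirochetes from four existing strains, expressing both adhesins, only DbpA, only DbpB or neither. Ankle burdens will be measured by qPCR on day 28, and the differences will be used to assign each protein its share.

Let L be mean log burden at a given dose. The total effect is T = L(both) − L(neither). Each protein's effect alone is A = L(DbpA only) − L(neither) or B = L(DbpB only) − L(neither), and their interaction is T − A − B.

The shares A/T and B/T become meaningless as T approaches zero, and T can depend on dose. In SCID mice, the double mutant equals its parent at about 10^4 organisms yet drops behind at about 10^3. This is not rigorously documented, so verify it in ankles. Perhaps burdens converge on a ceiling, although that is conjecture. Either way, a tie at 10^4 cannot show that the proteins are dispensable without adaptive immunity.

Therefore, estimate T first. Give small SCID groups the parent or double mutant at both doses, requiring reliable parent infection and a clearly positive T on day 28.

Run all four strains at 10^4 if both doses meet that requirement, or at 10^3 if only it does. If neither does, approach the parent's infectious threshold before calculating shares.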